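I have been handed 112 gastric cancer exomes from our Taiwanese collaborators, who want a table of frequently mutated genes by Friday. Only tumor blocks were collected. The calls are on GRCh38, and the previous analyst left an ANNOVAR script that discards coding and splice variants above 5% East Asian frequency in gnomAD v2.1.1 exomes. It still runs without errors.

My instinct is to reuse it, because thousands of people are plenty for estimating a 5% frequency. But that argument covers only alleles with an entry. A common insertion missing from the table would pass in every carrier and head my gene list.

So the annotation comes first. I will normalize the variants, then add current gnomAD exomes and genomes, ExAC, 1000 Genomes and Taiwan Biobank. An ancestry-matched frequency over 5% anywhere means removal, and blanks will stay distinct from zeros. The Taiwanese panel alone would miss too much.

I should budget for roughly a quarter more removals from the newer exomes, although that figure may not transfer. To find ours, I will run both releases on these calls, compute 100 × (new removed − old removed) / old removed, and split the gain by variant type and by previously missing versus below cutoff.

Before Friday I also need to review the discards for real mutations and mark survivors with 40–60% allele fractions in most carriers as possibly germline. Without normals, my table lists candidates only.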